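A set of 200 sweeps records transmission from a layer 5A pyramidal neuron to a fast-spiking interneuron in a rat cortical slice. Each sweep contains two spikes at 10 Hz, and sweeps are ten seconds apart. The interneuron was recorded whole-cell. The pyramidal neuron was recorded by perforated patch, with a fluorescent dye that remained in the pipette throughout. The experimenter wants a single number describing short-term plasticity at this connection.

Suppose there are N release sites, each contributing a response q with probability p1 on the first spike. The expected first EPSP is N × p1 × q. The second is N × p2 × q, where p2 includes both facilitation and depletion. If N and q are the same for both spikes, the ratio of expected amplitudes is p2 / p1.

Averaging sweeps estimates this ratio provided the probabilities hold steady. That condition can fail when a layer 5A pyramidal cell is recorded whole-cell, because dialysis appears to raise p1 over 20–30 minutes, so early and late sweeps need separate treatment. Here, however, the presynaptic patch was perforated, and the confined dye shows that it never ruptured. The pores pass small ions while retaining larger cytoplasmic constituents, so whole-cell dialysis of that cell did not occur.

The ordinary estimate therefore applies. After routine recording quality checks, measure both amplitudes in every sweep, including failures, and calculate PPR = mean EPSP2 / mean EPSP1. Take the means before dividing, since small first responses inflate individual ratios. A value above one indicates facilitation, and a value below one indicates depression.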